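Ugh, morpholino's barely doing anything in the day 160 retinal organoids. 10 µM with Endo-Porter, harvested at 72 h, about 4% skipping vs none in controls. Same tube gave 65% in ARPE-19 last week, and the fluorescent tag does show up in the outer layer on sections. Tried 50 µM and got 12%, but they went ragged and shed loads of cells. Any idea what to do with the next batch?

My best bet is that 72 hours is too early. ARPE-19 shows the tube is active, but in mature retinal organoids skipping can keep building for weeks, even after one dose. Morpholinos are stable and aren't diluted in nondividing cells, so they probably keep working while penetration, endosomal escape and transcript turnover catch up.

For the next batch, stay at 10 µM, since toxicity climbs quickly above that. Redose weekly, which should increase skipping further, and harvest at two and four weeks alongside age-matched organoids given control oligo. Timing may differ for your transcript, so extend if skipping is still rising, and schedule phenotyping for four weeks or later. Compare your current Endo-Porter dose with a lower one, and include Endo-Porter alone, especially if you raised it for the 50 µM run. Three or four organoids per condition and harvest will do.

If skipping stays flat, too little morpholino may be escaping endosomes, as trapped oligo still fluoresces. Check your sections by confocal: puncta with dark nuclei would support this. I'd then order the same target as a 2'-MOE phosphorothioate and give it without reagent at 1, 5 and 10 µM for two to four weeks. That chemistry works well in retinal organoids, though recheck activity in ARPE-19 first. If you need to stay with morpholinos, try a Vivo-Morpholino from about 1 µM, watching for toxicity.

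You could also be underestimating skipping. If it shifts the reading frame, the product may never build up, so give a few organoids 100 µg/mL cycloheximide for the last four to six hours to reveal product lost to nonsense-mediated decay. If the gene is also expressed deeper inside, assay the dissected outer layer separately.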